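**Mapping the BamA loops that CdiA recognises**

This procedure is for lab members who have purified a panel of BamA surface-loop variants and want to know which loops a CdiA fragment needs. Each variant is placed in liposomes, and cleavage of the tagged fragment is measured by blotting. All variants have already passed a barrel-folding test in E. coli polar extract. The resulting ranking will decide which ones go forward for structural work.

Most people would reuse the extract vesicles, but these can leave even wild-type BamA without a cleavage signal, making every variant look defective.

1. Reconstitute the panel in DMPC, because CdiA apparently inserts itself and needs different lipids from BamA-catalysed folding.
2. Test wild type and empty vesicles first, for four hours at 25 °C, because expectations rest on one fragment. Look for mostly cleaved protein and about a tenth cleaved, respectively.
3. Rank by (variant − empty)/(wild type − empty), using cleaved fractions, so that background is not mistaken for recognition.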